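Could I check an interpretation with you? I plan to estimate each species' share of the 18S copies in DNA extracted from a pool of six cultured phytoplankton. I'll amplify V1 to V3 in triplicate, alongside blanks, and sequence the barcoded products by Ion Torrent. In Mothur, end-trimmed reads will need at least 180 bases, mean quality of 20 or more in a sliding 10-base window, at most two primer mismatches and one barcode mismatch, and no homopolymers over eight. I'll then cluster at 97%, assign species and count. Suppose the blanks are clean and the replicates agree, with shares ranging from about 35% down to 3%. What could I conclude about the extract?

Counting reads estimates shares of 18S copies only if every species' copies are about equally likely to become retained reads. Copy number per cell is irrelevant to that aim, but sequence-dependent losses matter.

The main concern is the quality filter. Ion Torrent infers homopolymer length from signal size, so quality dips at particular runs and motifs, including runs well below eight bases. Reads from one species tend to dip at the same position. A window of only ten bases at Q20 is sensitive to such dips, and if trimming occurs before base 180, the read is discarded. One species can therefore lose most of its reads while another loses few. With only six species, these losses will not average out. For illustration, two equally abundant templates retained at 70% and 10% would appear sevenfold different, a large part of the observed twelvefold range. Severalfold distortion is plausible under these settings.

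Primer mismatches and amplicon length differences could add bias during PCR and templating. Both sources of error would repeat in every replicate and leave the blanks clean.

The result would support the presence of the assigned species, but 35% and 3% would be shares of surviving reads, probably distorted enough that even their ranking in the extract is uncertain. The next step is to assign the raw reads to the six reference sequences, calculate retention by species and read direction, and recount with relaxed filtering. Claiming copy shares would then require species-specific digital PCR or calibration against a known mixture of the six templates.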